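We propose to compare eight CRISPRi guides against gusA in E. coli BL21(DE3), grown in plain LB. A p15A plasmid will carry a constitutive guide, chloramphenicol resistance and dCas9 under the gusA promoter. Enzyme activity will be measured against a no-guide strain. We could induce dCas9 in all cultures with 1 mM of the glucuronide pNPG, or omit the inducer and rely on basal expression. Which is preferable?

An inducer given to the controls too raises the question of whether it depresses the signal unaided. A reference that is already depressed conceals a treatment's effect, much as bare steel, by reducing recoverable virus during long wet contact, can conceal an antiviral coating's.

With pBAD-dCas9 I would object, because 0.2% arabinose suppresses gusA, probably through catabolite repression, while promoter leak alone can give strong knockdown. That objection depends on a suppressing sugar, however, and this design adds none. Its dCas9 responds to the same glucuronide that turns the target on, so induction widens the measurable range.

Take the first option. Grow all cultures for three hours with 1 mM pNPG, wash and permeabilize the cells, and compare their density-corrected rates with the induced no-guide control.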